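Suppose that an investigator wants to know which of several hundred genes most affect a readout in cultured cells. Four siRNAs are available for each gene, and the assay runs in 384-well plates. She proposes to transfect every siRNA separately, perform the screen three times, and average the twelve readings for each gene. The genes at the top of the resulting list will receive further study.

Twelve readings of this kind hold less information than their number suggests. Differences between siRNA sequences outweigh technical noise. Repeats with identical reagents typically correlate at about 0.5 or better, whereas different single siRNAs against the same genes barely correlate. When two runs agree well, a third mostly measures the same sequence effects again.

Keeping the sequences apart may also buy little when only their average is used. In HeLa kinome screens, one well containing all four can score a gene at least as reproducibly as four separate wells. Experience with such pools is not uniform across laboratories, so the design begins with a local comparison.

First, draw a plateful of genes at random and screen them in duplicate, both pooled and separately. Assay independent siRNAs from another vendor against the same genes, and average these to form a reference. A workable transfection contains 1.6 pmol of total siRNA and 0.1 μl of RNAiMAX in 80 μl, with readout at 72 hours. Each member of an equal pool is then at 5 nM.

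Second, correct for batch effects, convert the readings to Z-scores, and average by gene within each format. Subtract the singles' correlation with the reference from the pools' correlation with it. Resample genes with replacement and repeat the subtraction to obtain a confidence interval.

Third, choose the format. Use singles if they are clearly superior, and pools if the interval rules out a loss large enough to matter. An ambiguous interval, or two correlations close to zero, calls for more genes or more reference sequences. Where no comparison is possible, pools are the default.

Finally, run the full screen as two independent replicates and rank genes by mean Z-score. Treat the leaders as candidates, however well their duplicates match, and devote the remaining wells to testing them with new sequences, one per well.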